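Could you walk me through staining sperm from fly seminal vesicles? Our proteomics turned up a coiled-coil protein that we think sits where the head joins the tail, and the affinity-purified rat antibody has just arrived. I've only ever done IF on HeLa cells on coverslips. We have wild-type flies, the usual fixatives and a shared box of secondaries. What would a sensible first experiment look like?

I'd start with methanol-fixed squashes of seminal vesicles with the testes attached. Mature sperm can be hard for antibodies to penetrate, so the spermatids give you a second chance of seeing your protein.

First check the host species of your secondaries. Goat and donkey IgGs often label the neck of mature fly sperm on their own, exactly where you expect your protein. Get a chicken IgY anti-rat, or an anti-rat VHH nanobody if available, as these seem less prone to it.

Keep males away from females for three to five days to fill the vesicles. Dissect three to five per slide in PBS, transfer to about 10 µl on a poly-L-lysine slide, and nick the vesicles, the sacs at the base of each coiled testis. Tease the sperm out, lower a siliconized coverslip and gently wick away excess liquid. Freeze in liquid nitrogen, flick the coverslip off with a razor, and plunge into methanol at −20°C for 10 minutes. Fix a parallel set in 4% formaldehyde for 10 minutes at room temperature, followed by 0.3% Triton for 15, in case the epitope prefers it.

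From here it's much like HeLa. Rinse in PBS with 0.1% Triton, block for an hour in 3% BSA, and try the primary at 1:100 and 1:500 overnight at 4°C in a humid box. Wash three times for 10 minutes, add your IgY or VHH anti-rat at 1:500 with 1 µg/ml DAPI for an hour, then wash and mount. Pipette gently and never let the sample dry.

Include a no-primary slide for each fixation and normal rat IgG at a matched concentration, since your primary is an IgG and might stick too. Compare them at identical exposures and check that mature sperm necks are blank, because earlier stages can look misleadingly clean.

Use a 63x or 100x oil objective and take short z-stacks of isolated heads at the edge of the tangle. The nuclei are needles about 10 µm long. Check which end joins the tail by phase or DIC, since the acrosome is at the other. If only spermatids stain, the protein may be lost or masked later. If you get a convincing spot, confirm it with germline RNAi, a mutant or a tagged copy.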